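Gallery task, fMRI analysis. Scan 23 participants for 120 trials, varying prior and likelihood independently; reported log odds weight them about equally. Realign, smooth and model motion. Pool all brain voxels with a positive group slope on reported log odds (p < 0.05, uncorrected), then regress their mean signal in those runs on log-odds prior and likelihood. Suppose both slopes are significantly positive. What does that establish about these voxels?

The thing to examine is how the selection relates to the follow-up test. Reported log odds are roughly the sum of log-odds prior and log likelihood ratio, equally weighted. If those two have similar spread, each correlates with the report at up to about 0.7. Choosing voxels with a positive slope on the report therefore favours voxels whose noise happens to line up with both components, and you then test that same noise. Varying the components independently makes them separable from each other, but neither is independent of their sum.

This bias is large enough to produce the whole result. With no real signal, a few percent of the brain would pass your threshold, typically thousands of voxels. Each would have a group t of at least about 1.7 on the report, and on average a positive slope on both components. Averaging them cancels much of the unrelated noise while preserving the part you selected for, so both slopes can become highly significant, and even similar in size. Realignment and motion regressors don't remove this.

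Pooling creates a second problem even if the signal is real. A voxel that tracks only the prior correlates with the report, as does one that tracks only the likelihood. Their mean would show both slopes although neither voxel combines anything.

So the two positive slopes establish essentially nothing beyond the selection itself. The voxels might integrate prior and likelihood, but you would expect this outcome from noise too, and the follow-up p values are invalid. Select voxels on some runs and estimate both slopes on held-out runs, or leave out one participant at a time. Two positive slopes there would show that the pooled signal carries both quantities. To claim that the same locations carry both, use a corrected conjunction requiring each effect to be significant in its own right.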